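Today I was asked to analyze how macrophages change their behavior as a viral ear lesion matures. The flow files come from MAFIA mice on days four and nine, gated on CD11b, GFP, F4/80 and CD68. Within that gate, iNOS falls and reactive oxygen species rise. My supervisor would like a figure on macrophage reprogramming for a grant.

Reprogramming assumes that my gate holds the same cell type on both days. Yet late-arriving Ly6G+ cells, probably not descended from monocytes, can pass every one of these gates and produce abundant reactive oxygen species. A changing mixture could explain both trends. Cytospins would not settle it, because these cells can look mononuclear.

I will request a repeat with Ly6C and Ly6G (1A8), ideally alongside separate CX3CR1 reporter mice. Then I can plot each subset's abundance and activity. Only changes within the Ly6G− monocytes/macrophages would support the proposed figure.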